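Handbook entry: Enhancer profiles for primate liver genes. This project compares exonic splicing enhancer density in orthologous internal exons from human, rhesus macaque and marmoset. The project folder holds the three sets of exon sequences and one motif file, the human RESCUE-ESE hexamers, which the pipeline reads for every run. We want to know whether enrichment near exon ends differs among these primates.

Enhancer densities come from matching predicted motifs to exons. When each species has its own list, a C-rich list that contradicts boundary amino acid trends can manufacture a difference. Here one well-validated mammalian list serves three primates, so proceed normally.

1. Scan all exons with the existing file, because identical motifs keep counts comparable.
2. Divide matches by hexamer windows, because regions differ in length.
3. Compare each flank with its core, because background density varies.
4. Compare those ratios across species, since differences reflect the exon sequences themselves.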